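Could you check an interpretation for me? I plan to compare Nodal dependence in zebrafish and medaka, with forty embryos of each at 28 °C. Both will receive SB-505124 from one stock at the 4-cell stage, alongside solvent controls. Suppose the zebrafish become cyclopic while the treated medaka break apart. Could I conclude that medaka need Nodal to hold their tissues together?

Your design uses one treatment schedule for two species. That looks fair, but a stage at which one animal tolerates a drug may be a vulnerable one for another, and a difference in tolerance can then pass for a difference in what the target does.

The 4-cell start suits zebrafish. Medaka, however, are reported to disintegrate when SB-505124 is added before the blastula stage, and nobody knows why. You would be assigning Nodal a new function from damage that may have nothing to do with it.

For an interpretable comparison, keep the medaka drug-free until they look like blastulae, about 6–8 hours after fertilization. Add 7.5 µM before gastrulation and leave it in. Expect intact embryos with somite loss, severe central nervous system defects and often cyclopia. Compare those defects with the zebrafish phenotype, and tally any disintegration separately.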